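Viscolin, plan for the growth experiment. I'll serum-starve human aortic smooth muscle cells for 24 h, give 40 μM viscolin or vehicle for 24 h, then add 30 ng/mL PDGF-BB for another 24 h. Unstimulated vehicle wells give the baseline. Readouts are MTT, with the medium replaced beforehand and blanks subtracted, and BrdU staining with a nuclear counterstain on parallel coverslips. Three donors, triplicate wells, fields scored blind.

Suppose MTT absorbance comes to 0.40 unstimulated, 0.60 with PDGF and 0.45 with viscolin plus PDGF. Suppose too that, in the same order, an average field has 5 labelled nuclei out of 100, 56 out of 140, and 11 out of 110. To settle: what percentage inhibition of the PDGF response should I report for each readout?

The main thing that could undermine these percentages is toxicity, since 48 hours of 40 μM viscolin might kill starved cells and lower both signals. Your counterstain argues against that. Treated fields hold 110 nuclei against 100 at baseline, so there is no net loss. Also, the labelled fraction among the remaining cells falls from 40% to 10%, which indiscriminate cell loss would not produce. Explaining that by death would require substantial, selective killing of cycling cells, which nothing here suggests.

Viscolin might also distort MTT by reducing the dye or altering metabolism. Replacing the medium removes most free compound, and absorbance per counted nucleus is nearly constant, at 0.0040, 0.0043 and 0.0041, so any such effect is small.

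Report about 75% inhibition for MTT and 86% for BrdU, both relative to the PDGF-induced increase over baseline. For MTT, the calculation is (0.60 − 0.45)/(0.60 − 0.40). For BrdU, use the labelling indices of 5%, 40% and 10%, giving (40 − 10)/(40 − 5). The nuclear counts also give 75%, matching MTT. The two headline figures need not be identical, because MTT reflects accumulated viable cells while BrdU reflects DNA synthesis during the labelling period.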